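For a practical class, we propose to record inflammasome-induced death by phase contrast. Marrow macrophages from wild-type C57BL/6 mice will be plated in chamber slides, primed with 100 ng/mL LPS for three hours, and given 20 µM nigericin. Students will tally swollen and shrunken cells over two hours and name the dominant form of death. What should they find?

Reading a pathway from shape invites error whenever the stimulus can reshape cells by itself. In gasdermin D-deficient macrophages, nigericin can mask apoptosis with swelling, probably osmotically. Findings are mixed, so work on those cells calls for a check, with 5 mM ATP as the preferred trigger. It also needs caspase-3/7 reporter onset timed against permeabilization, since either kind of death gives a positive signal.

That disguise, however, requires cells that have been diverted into apoptosis. Yours are wild type, so gasdermin D forms its pores and they really do die by lysis. Expect the dying cells to swell and rupture, and the students to be right in naming pyroptosis. Run the class with 20 µM nigericin and the tally as proposed.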